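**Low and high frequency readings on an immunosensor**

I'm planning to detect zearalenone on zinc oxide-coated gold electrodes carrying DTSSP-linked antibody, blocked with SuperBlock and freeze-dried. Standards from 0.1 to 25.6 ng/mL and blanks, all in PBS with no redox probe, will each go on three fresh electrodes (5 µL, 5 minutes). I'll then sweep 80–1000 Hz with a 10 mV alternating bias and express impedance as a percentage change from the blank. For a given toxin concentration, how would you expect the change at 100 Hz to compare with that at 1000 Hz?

Without a redox probe, your electrode behaves roughly as an interfacial capacitance in series with the solution and lead resistance. Binding alters the interface, while nanograms per millilitre of toxin do essentially nothing to the conductivity of PBS. For a rough illustration, 1 µF contributes 1,600 Ω at 100 Hz and 160 Ω at 1000 Hz. With 200 Ω in series, a 10% capacitance change moves the total impedance by about 10% at 100 Hz, but only about 4% at 1000 Hz. If your capacitance were nearer 0.1 µF, the interface would dominate at both frequencies and the percentages would be close.

The coated electrode's potential could drift after wetting, as the dried layer rehydrates and the oxide equilibrates. However, the reader measures the response at the applied frequency, and cycles of 1–10 milliseconds are far faster than drift over minutes. Drift could still change the capacitance slightly, but your identically timed blanks account for the shared part. To reverse the comparison, it would have to rival the binding signal during a sweep lasting seconds, or differ systematically between standards and blanks. Neither is likely.

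Your drop holds only about 1.6–400 fmol of toxin, and diffusion covers roughly half a millimetre in five minutes, comparable to the drop's depth. Depletion at the bottom of the range, or saturation at the top, could therefore limit the response. Both frequencies examine essentially the same bound layer, though, so this would affect the signal's size without changing their order.

I would expect a larger percentage change at 100 Hz than at 1000 Hz for a given concentration, because the fixed series resistance dilutes the interfacial signal at higher frequency. The margin could range from slight to severalfold, depending on your electrode's capacitance and resistance, and the low-frequency end is the better place to calibrate.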